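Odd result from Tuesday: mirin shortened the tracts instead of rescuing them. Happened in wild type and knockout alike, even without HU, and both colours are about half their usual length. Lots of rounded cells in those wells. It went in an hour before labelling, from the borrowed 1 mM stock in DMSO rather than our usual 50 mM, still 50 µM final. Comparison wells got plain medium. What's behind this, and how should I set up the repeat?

It's almost certainly the DMSO. Reaching 50 µM from a 1 mM stock gives 5% DMSO, compared with your usual 0.1%. That is enough to round cells up and slow replication, explaining why both colours shortened regardless of genotype or HU. Tuesday's run therefore says nothing about rescue.

For the repeat:

- Use a fresh 50 mM stock at 1:1,000, mixed into warm medium before it reaches the cells.
- Give every comparison well 0.1% DMSO for the same duration.
- Run both genotypes with vehicle or mirin, each with and without HU.
- If HU follows both labels, add mirin with the HU so it can't affect labelling. If you keep the pretreatment, match it in the vehicle wells.
- To confirm the cause, add one wild-type well with 5% DMSO alone on Tuesday's schedule.

Check the cells before harvesting, as rounding in that extra well will give you an early answer. Measure absolute lengths as well as ratios, since equal shortening of both colours leaves the ratio looking normal.

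If 5% DMSO alone gives normal tracts, suspect the borrowed stock's concentration or quality. If fresh mirin also shortens them, drop to 25 µM or use MRE11 siRNA.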